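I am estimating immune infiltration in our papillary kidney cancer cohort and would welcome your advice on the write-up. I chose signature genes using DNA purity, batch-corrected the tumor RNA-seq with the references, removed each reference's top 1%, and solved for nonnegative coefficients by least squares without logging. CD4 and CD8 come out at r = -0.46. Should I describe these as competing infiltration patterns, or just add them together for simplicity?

Do neither until you have looked at the tumor side of the fit. Your trimming removed genes that are high in purified cells, but a gene can be ordinary there and enormous in a kidney tumor. Squaring its residual gives it enough influence to move shared T cell signal from one subset to the other. A correlation of -0.3 or lower warrants that suspicion.

For each patient, record the remaining signature gene with the highest expression. Combine these into one exclusion set, apply it to every patient and the reference matrix, and solve again. Recalculate Pearson r, and continue with further rounds until it exceeds -0.3. Write up the estimates from that round.

Include the exclusion set and both correlations, explaining that the stopping rule selected the second. The threshold is a working convention, and better agreement with real counts has not been established. Check that few genes went and subset markers remain, then compare with CD4 and CD8 staining. Methylation can check only total leukocytes. Add the subsets together if pruning fails or exhausts their markers.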